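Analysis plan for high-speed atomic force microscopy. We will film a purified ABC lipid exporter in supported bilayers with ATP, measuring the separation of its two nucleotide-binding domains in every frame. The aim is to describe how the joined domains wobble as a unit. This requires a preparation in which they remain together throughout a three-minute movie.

We will first film untrapped wild type, vanadate-treated wild type and the catalytic glutamate-to-glutamine mutant, scoring both the fraction of time closed and the length of each closure. Closed images alone cannot show persistence. The mutation traps TmrAB, yet tethered bovine MRP1 in room-temperature detergent reopens after about 30 seconds with or without it, and vanadate leaves some transporters mostly open. Neither treatment can be assumed to work in our bilayers. We will adopt only a mostly closed preparation whose closures clearly outlast untrapped ones and span the movie.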